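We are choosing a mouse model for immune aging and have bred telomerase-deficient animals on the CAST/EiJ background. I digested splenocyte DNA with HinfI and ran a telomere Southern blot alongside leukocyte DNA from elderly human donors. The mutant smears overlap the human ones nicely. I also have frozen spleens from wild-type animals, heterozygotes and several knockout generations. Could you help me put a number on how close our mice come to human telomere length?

A fragment's position on the blot reflects its repeats plus the attached subtelomere, but its signal comes from the repeats alone. That lets you separate the two. In C57BL/6 mice, HinfI leaves roughly 10 kb of subtelomere, against a few kilobases in humans, so overlapping smears can conceal much shorter mouse tracts. That figure may not hold for CAST/EiJ, so measure your own.

Digest DNA from your whole spleen series, quantify it fluorometrically after digestion, and load equal amounts on one pulsed-field gel. Also run the short samples on a constant-field 0.7% gel to catch small fragments. Denature and probe.

From background-subtracted intensities ODᵢ at lengths Lᵢ, calculate each lane's signal, I = ΣODᵢ, and mean length, M = ΣODᵢ/Σ(ODᵢ/Lᵢ). Fit M = S + kI within each gel, checking that the fits are linear and the intercepts agree. The length left at zero signal, S, is your average subtelomere.

Compare M − S, with its uncertainty, against donor values corrected with their own offset. If M lies close to S, measure the tracts by nanopore sequencing.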